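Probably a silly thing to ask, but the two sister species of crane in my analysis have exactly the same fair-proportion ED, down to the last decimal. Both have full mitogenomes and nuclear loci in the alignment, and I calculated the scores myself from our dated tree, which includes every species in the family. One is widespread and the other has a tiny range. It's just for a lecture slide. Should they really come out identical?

Yes, they should be exactly identical, and your slide is fine. Fair proportion divides each branch's length equally among the species descended from it, then adds up each species' shares from root to tip. Two sister species share every branch except their terminal ones, so they inherit the same amount from the deeper tree. On a dated tree, those two terminal branches are also the same length, because both run from the same split to the present. The totals therefore have to match, however much sequence you have for each.

Range size doesn't enter the calculation. It matters once you add extinction risk, as in the original EDGE score, which is ln(1 + ED) + GE × ln(2), with GE running from 0 for Least Concern to 4 for Critically Endangered. If your restricted crane is in a higher threat category, it will outrank its sister there. If you want to show the effect of range itself, divide ED by range area, a measure known as evolutionary distinctness rarity.

The tie would make a good teaching example. Draw a three-species tree with made-up ages, in which the sisters split 2 million years ago and their lineage separated from the third species 10 million years ago. Each sister gets 2 from its own branch plus half of the shared 8, giving 6, while the third species gets all 10. The scores sum to 22, the total branch length of the tree. You can then put your two cranes' range maps side by side and ask the students which they would fund first, and what information ED alone leaves out.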